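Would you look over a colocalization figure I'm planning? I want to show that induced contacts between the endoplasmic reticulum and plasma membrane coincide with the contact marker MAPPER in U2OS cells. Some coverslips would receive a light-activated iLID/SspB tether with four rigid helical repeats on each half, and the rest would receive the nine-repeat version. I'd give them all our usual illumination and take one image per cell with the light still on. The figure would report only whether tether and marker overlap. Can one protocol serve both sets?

Yes, use the same protocol throughout. Spacer length matters when a conclusion rests on contact size or timing. In U2OS cells, tethers with longer rigid spacers make contacts that assemble sooner, spread further and take longer to come apart, so a recovery interval cannot simply be passed from one construct to another.

Your figure asks only about overlap with MAPPER. In these cells, contacts made with either of your tethers overlap that marker, and nothing you report depends on their release.

Illuminate as you normally would, and collect the tether and MAPPER channels sequentially at the same focal plane near the bottom of the cell. Use your ordinary background subtraction and bleed-through controls. Show each channel, the merged image and an intensity profile drawn across several patches, so that readers can see the peaks coincide. State in the legend which construct appears in each panel.

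Prepare both sets of coverslips and image them in one session as planned.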